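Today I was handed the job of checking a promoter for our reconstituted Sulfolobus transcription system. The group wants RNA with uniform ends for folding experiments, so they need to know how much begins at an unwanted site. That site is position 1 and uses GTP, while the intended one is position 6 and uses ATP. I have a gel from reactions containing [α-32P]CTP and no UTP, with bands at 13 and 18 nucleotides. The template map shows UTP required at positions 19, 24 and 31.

Before I call the 18-mer a wrong start, I should list what each site can make, since stray UTP or misincorporation can let polymerase through a stop. Subtracting start from stop gives 18, 23 and 30 for position 1, and 13, 18 and 25 for position 6. I have 18 in both lists. That whole band might be correctly initiated RNA, and I could end up rejecting a good promoter. For now I can only tell the group that unwanted initiation lies between zero and the apparent share.

I will rerun the reaction beside one containing UTP. Short bands that ignore the omission are likely abortive. Anything above 18 in the omission lane shows leakage, though seeing nothing there would not clear it.

The deciding experiment is to label the 5′ ends, with [γ-32P]ATP in one tube and [γ-32P]GTP in another. I must skip phosphatase and add inactive-polymerase controls, because a kinase could transfer the label too. ATP label in the 18-mer means read-through. GTP label there supports the unwanted start but leaves room for a mixture. A blank GTP lane would be weak evidence, since that start might need enough GTP to dilute the label out of sight. The initiating nucleotides differ, so I will not need primer extension.

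For the calculation, r is the 18-to-13 signal ratio in the ATP-labeled lane. Under identical conditions with labeled CTP, S is the 13-mer signal divided by its cytidine count. Intended RNA is D = S(1 + r). Unwanted RNA is U = (18-mer signal − rSn)/m, where n counts cytidines in positions 6 to 23 and m counts those in positions 1 to 18. My answer is U/(U + D), as long as the starts turn over similarly and the longer products are negligible.

Finally, I will try cleaner nucleotide stocks and a briefer incubation. I do not know how leaky this enzyme is, and a falling 18-mer share would support read-through.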